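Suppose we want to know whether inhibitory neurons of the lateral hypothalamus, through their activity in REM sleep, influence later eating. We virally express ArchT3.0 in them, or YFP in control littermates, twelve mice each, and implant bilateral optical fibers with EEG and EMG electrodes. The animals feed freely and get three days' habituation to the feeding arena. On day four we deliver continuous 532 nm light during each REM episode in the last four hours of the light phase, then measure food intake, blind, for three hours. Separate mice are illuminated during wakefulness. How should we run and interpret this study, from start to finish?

Continuous green light can warm tissue and alter firing, and REM episodes often last a minute or more. At modest power, roughly 5 to 10 mW per fiber, warming should be around a degree or less near the tip. Identically illuminated YFP littermates share that exposure, so heat is unlikely to explain a group difference.

Silencing could also shorten REM or provoke awakenings, changing appetite through disturbed sleep. This would require an appreciable shift in REM amount or fragmentation, which the EEG and EMG will reveal. Rebound firing at light offset is possible too, but should be brief beside the inhibition and can be reduced by ramping the light down.

The design can therefore proceed. Target the neurons with a Cre-dependent virus in Vgat-Cre mice, allow three to four weeks for expression, and confirm suppression of firing in a subset. Habituate animals while tethered, recording baseline sleep and intake. On day four, trigger light on sustained theta with atonia and stop when REM ends. Match the waking cohort, including its own YFP controls, for circadian time and light duration, keeping illumination apart from feeding bouts. Measure intake from dark onset with the laser off, correct for spillage, and verify expression and fiber placement.

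A difference between ArchT and YFP mice, with sleep preserved, would show that these neurons' REM activity influences later eating. Reduced intake is the more plausible direction, since they promote feeding. A significantly larger effect after REM than after waking illumination would support state specificity, while a null would apply only to this four-hour intervention.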